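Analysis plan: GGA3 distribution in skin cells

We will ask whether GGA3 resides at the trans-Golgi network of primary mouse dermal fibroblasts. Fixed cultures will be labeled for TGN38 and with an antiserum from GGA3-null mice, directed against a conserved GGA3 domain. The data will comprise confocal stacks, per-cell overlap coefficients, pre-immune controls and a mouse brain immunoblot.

Overlap alone will not identify GGA3. These fibroblasts contain little or none but express GGA1 well, and such serum binds GGA1 on denaturing blots although the immunized mice make it. Whether it does so in fixed cells is unestablished.

We will therefore blot our cultures beside brain for all three GGAs, with purified standards. We will stain wild-type and GGA3-null fibroblasts identically and verify unchanged paralog levels by blotting. Only signal lost from the null cells will be assigned to GGA3. Persistent signal will be reported as serum labeling, possibly from GGA1.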